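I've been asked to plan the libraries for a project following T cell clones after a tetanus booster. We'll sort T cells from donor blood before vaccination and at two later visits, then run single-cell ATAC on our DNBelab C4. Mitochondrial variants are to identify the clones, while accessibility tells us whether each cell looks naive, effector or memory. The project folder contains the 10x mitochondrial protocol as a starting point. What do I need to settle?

These data arise when Tn5 enters a fixed, permeabilized cell and tags both open chromatin and mitochondrial DNA, which then share a barcode. My clone calls therefore depend on mitochondrial coverage per cell. The folder's protocol uses formaldehyde, and on C4 that can leave the mitochondrial share several times lower than methanol does.

I'll plan on 1 mL of precooled absolute methanol for 10 minutes on ice. After a cold PBS wash, I'll permeabilize in buffer containing 0.1% NP-40 for 10 minutes on ice, wash, count and start the kit. I'll also mask nuclear copies of mitochondrial DNA before aligning.

Methanol's edge is unconfirmed in primary cells, so I'll first try both fixatives on spare T cells mixed with mouse cells, at matched lysis and shallow depth. I want more unique mitochondrial fragments per cell, adequate nuclear fragments and transcription start site enrichment, and no more than about 1% cross-species mitochondrial DNA. If the first donor arrives before I can do that, I'll fix in methanol.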